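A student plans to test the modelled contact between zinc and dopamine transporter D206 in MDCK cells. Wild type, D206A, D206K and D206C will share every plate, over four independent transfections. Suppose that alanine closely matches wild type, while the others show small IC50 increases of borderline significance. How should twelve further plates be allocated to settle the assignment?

Model answer: Plate variation is already controlled, because all constructs run together. The difficulty is that the promising signals come only from changes that introduce a new property. Such signals can arise whether or not the hypothesis is true, and replication sharpens them without identifying their source. Lysine may act remotely and cysteine may bind zinc afresh, so twelve more plates could give high significance to a false assignment.

Even secure shifts of this kind would not outweigh the alanine result, which leaves the contact questionable, though possible. Since laboratories obtain mixed results on this site, the plates should check the competing explanation.

First inspect zinc-bound structures, measuring the distances to D206 and the alternative ligand, D191. Then spread the plates over four new transfections, comparing D191 and D206 mutants with wild type and a control lacking an essential ligand. Confirm surface expression, span submicromolar to millimolar zinc, and compare one- and two-component fits, reporting the high-affinity IC50 and fraction. Assign a contact only with structural support.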